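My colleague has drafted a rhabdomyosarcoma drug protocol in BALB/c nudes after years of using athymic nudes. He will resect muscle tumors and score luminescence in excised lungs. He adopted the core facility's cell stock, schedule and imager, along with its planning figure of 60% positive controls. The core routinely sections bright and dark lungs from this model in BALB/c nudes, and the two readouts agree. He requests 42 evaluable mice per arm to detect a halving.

The design is sound. A strain switch causes trouble when an imaging rate is carried over from the old host and the new host grows smaller metastases. Lungs can then be dark although many contain tumor, and the study must be scored and powered on histology.

Here, the core already confirms imaging against sections in BALB/c nudes, using the same cells, schedule and instrument. Because it includes dark lungs, widespread missed deposits would have been apparent. His control rate also comes from that host. Luminescence is therefore a suitable primary endpoint, and another pilot would spend animals for little gain.

His arithmetic holds as well. Comparing 60% with 30% takes about 42 evaluable mice per arm for 80% power at two-sided 5% significance. He should allow for attrition, randomize treatment and read coded images against a preset threshold.

Strain effects are inconsistent between laboratories, which makes local records the best guide. He should check the core's paired readings as he attaches them to the protocol, and then proceed.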